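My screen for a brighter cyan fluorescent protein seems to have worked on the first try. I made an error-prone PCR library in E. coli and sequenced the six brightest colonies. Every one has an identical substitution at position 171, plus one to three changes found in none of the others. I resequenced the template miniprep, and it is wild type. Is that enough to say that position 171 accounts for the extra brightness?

Every library clone you sequenced was chosen for brightness, so you don't know whether ordinary clones have that substitution too. Rereading the miniprep cannot answer this, since a variant hidden in the trace can become the majority during library construction. The differing changes can simply be later PCR errors. If 90% of the library carried a neutral substitution, all six winners would share it about half the time. Sequence four or so colonies from the original library, picked without looking at fluorescence. Finding it there marks it as likely background and points you toward the other changes.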